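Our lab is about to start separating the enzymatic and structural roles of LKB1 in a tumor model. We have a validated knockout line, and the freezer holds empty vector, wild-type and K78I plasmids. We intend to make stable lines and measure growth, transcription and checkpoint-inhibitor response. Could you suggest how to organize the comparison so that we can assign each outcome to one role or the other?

The most useful change is to clone D194A as your inactive control. K78I is widely treated as dead, yet it reportedly keeps about a tenth of its activity. It can leave tumors growing like knockouts while returning transcription almost to normal and restoring anti-PD-1 sensitivity, which invites a false structural assignment. Expect D194A to resemble the knockout transcriptionally. Its drug response is less certain, so measure it.

1. Make all four lines, keeping the LKB1 proteins at comparable levels.

2. Assay phospho-AMPK or phospho-SIK against vector. Spike knockout lysate with wild-type lysate to prove that you can detect under 10%.

3. Express each outcome as (mutant − vector)/(wild type − vector), taking log expression for genes that wild type clearly regulates. This measures rescue, which can far exceed relative activity.

4. Favor a structural role only when both mutants rescue. If K78I alone works, infer a small catalytic requirement, and if neither works, suspect a larger one.

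5. Confirm normal localization and partner binding for any failing mutant. To support catalysis further, try rescuing the knockout with a constitutively active substrate.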